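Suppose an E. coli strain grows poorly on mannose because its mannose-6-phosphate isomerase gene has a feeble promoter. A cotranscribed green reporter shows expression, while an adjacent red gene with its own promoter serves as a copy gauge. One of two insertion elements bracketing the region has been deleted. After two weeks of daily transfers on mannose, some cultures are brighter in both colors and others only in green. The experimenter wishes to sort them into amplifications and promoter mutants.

A rise in red is good evidence of amplification. The green-only cultures, however, cannot be sorted by color. Deleting an insertion element prevents the most frequent duplications but leaves those that form independently of repeats. Some end before the red gene, which contributes nothing to growth on mannose. Although rare, they compete with substitutions that each appear only about once in ten billion divisions, and once two copies exist, recombination between them readily makes more. Calling all green-only cultures promoter mutants can thus be wrong for most of that group.

The remedy is to assay the isomerase gene directly.

1. Streak out each culture and keep a bright green colony and one of ancestral appearance. Work promptly, since arrays contract without selection.
2. Run qPCR for the isomerase gene and a single-copy site far away on the chromosome. When both reactions are about 100% efficient, copy number equals 2^(−ΔΔCt), where ΔΔCt = (target Ct − reference Ct) in the clone − (target Ct − reference Ct) in the ancestor. Include several ancestral samples to establish the range for one copy.
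3. Determine each tested clone's promoter sequence.
4. Measure green in a nonselective medium, where unequal growth will not bias it. Correct for background and divide the fold change by copy number. In a multicopy clone, a result close to one points to amplification alone, and a much higher result suggests an accompanying mutation.
5. Hold back any single-copy clone with an unaltered promoter until upstream regions and trans-acting factors have been examined.
6. Verify promoter mutations by reconstruction in the ancestor, and duplication endpoints by sequencing across the new junction.

Green-only clones can certainly be true promoter mutants. Their share depends on the starting promoter and the demand for expression, and amplification may fail altogether if doubling a tiny output brings no benefit. A curve of growth on mannose against induced expression helps predict the result: an early plateau lets amplification suffice, while continued gains allow both changes together. The evidence behind these expectations is narrow, so determine the proportions afresh for each system.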